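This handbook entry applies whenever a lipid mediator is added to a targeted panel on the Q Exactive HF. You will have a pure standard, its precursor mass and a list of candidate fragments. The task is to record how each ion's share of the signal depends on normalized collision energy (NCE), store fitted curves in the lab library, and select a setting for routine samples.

1. Record replicate scans at NCE 10, 18 and 20 before designing the series. Although the software accepts 10, spectra often stay unchanged up to about 18, so crowding the lowest settings wastes standard.

2. Locate the end of this flat region. When 10 and 18 match within scatter, skip everything between them. When they differ, add low settings. When 20 also matches, keep moving upward. Repeat this for new masses, charges or instruments, since 18 is a guide from one instrument and compound family. It does not apply to QTOF or triple quadrupole voltages.

3. Concentrate measurements immediately above the edge, where new information begins. A suitable eight-point series is 10, 18, 20, 22, 24, 27, 32 and 40. If standard is plentiful, cover 10-60 in unit steps with 15-20 scans each.

4. Extract ions within 5 ppm and normalize to each scan's summed intensity, which reduces the effect of spray fluctuations.

5. Exclude points below the edge, because smooth models can follow them poorly. Fit each ion with I(E) = s / [(E+δ)σ√(2π)] × exp(−[ln(E+δ)−μ]² / (2σ²)), where E is NCE and s, δ, μ and σ govern height, shift, position and width. You need at least five distinct energies, counting the flat region once.

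6. Use bounded Levenberg-Marquardt least squares with σ and E+δ positive. Try a grid of starts to avoid poor local solutions, and retain the fit with the lowest Akaike information criterion.

7. Graph residuals against NCE to expose bias at either end. With dense data, expect values under 0.1, and often under 0.03.

8. Store predictions only above the edge, since the fit is unsupported below it. Mark a crossover as unresolved if the fragment already leads in the flat region. Select the assay energy by maximizing the product of the fragment curves, which balances their signals.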